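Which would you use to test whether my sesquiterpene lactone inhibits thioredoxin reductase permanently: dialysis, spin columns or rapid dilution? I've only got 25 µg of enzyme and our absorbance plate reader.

I'd use rapid dilution with a DTNB readout, because it needs little enzyme and avoids losses on membranes or resin. Assuming mammalian thioredoxin reductase, 25 µg is about 450 pmol of subunits, enough for roughly forty 10 µL incubations at 1 µM.

Work in 100 mM potassium phosphate pH 7.0 to 7.5 with 2 mM EDTA, leaving out DTT and other thiols, which react with both the lactone and DTNB. First check that 10 nM enzyme gives a good linear rate and estimate the IC50 after an hour's preincubation. Then incubate 1 µM enzyme for an hour with 200 µM NADPH and compound at about ten times that IC50, in excess over enzyme and with no more than 2% DMSO. NADPH is essential, because the likely target selenocysteine is only available in the reduced enzyme.

Dilute 2 µL into 198 µL of buffer containing 200 µM NADPH and 2.5 mM DTNB, in triplicate, and follow 412 nm while the control stays linear. Include a matched DMSO incubation, a blank without enzyme, and untreated enzyme with the final diluted compound concentration, which shows what full recovery should look like. A preincubation without NADPH usefully tests whether inhibition requires reduction.

A rate that stays low means irreversible or slowly reversible inhibition. Michael adducts of these lactones can reverse slowly, so also hold diluted samples without DTNB and assay them at 1, 4 and 24 hours against equally aged controls. Add 0.1 mg/mL BSA to limit adsorption.

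If the rate returns towards the carryover control, repeat with about 12 hours of preincubation before calling it reversible, since a mild Michael acceptor may inhibit quickly yet need hours to become permanent. Keep NADPH topped up and compare with an equally aged DMSO control, checking that it stays active. Similar recovery at both times supports reversible inhibition, provided the compound survives, while recovery falling towards zero suggests slow inactivation.

A spin column is better if the compound is too weak or insoluble to reach ten times its IC50, or if carryover still inhibits. Use a micro format and process the DMSO control identically. I'd skip dialysis with so little protein. If nothing recovers, report it as irreversible over the time tested, stating the preincubation time, and save about 5 µg for mass spectrometry at a core facility.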